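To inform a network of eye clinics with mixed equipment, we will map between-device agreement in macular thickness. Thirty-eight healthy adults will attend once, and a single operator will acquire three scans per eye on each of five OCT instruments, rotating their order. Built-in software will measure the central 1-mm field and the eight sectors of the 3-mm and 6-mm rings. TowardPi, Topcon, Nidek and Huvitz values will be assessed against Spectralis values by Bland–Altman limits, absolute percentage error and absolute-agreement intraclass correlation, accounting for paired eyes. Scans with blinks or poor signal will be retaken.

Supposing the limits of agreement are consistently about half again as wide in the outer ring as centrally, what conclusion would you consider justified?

Bland–Altman limits are centred on the average offset between two devices, and their width reflects how much that difference varies between eyes. Limits half again as wide mean about 2.25 times the variance, which subtracting a fixed offset cannot remove. Differences in scan density, grid scaling and segmentation on tilted retina could all contribute peripherally.

The justified conclusion is that, in healthy eyes, these four instruments agree less closely with the Spectralis in the outer ring than centrally, provided the confidence intervals support the difference. Clinics should allow a wider margin there when a patient moves to or from a Spectralis, and preferably follow each patient on one device.

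Could the shared reference create the pattern? Any extra peripheral variability in the Spectralis would enter all four comparisons, so they are not independent confirmations. That would leave the disagreement with the Spectralis just as real, but it would not carry over to, say, Topcon versus Nidek. The same scans supply the other six pairings, so calculate those before extending the advice to them.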